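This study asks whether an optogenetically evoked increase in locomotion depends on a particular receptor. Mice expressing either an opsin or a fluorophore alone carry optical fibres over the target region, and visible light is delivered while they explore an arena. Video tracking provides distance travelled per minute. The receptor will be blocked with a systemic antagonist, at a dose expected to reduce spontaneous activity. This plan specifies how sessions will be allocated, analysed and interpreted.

The deciding comparison is between opsin and fluorophore-only mice given the same antagonist and the same light. A negative drug-free control cannot substitute, because the antagonist may change the response to light delivery itself. Any such response would be absent from light-off periods and would be mistaken for surviving stimulation.

1. Both groups will receive antagonist and vehicle, in counterbalanced order with a washout. All four conditions will use the same off, on, off sequence, with matched light power and previous exposure. Fibre connections will be shielded, although we will not assume that this removes the problem.

2. For each session, we will calculate Δ as light-on minus baseline distance per minute. We will avoid percentages, which a suppressed baseline inflates.

3. We will first compare control Δ between antagonist and vehicle. Treatments will not be pooled, since pooling can conceal a response confined to drugged sessions.

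4. Within each treatment, we will estimate S = mean Δ(opsin) − mean Δ(control), with a 95% confidence interval.

5. Attenuation will be tested as S(drug) − S(vehicle), the group × drug × phase interaction, allowing for repeated measurements of each mouse. Groups will be sized for this contrast from pilot variability.

6. We will report survival only if the interval for S(drug) lies above zero. If both groups rise and the interval is wide and spans zero, dependence will be reported as unresolved. If drugged control data are unavailable, any rise will be reported as possibly a nonspecific response to light.

7. If drift over the session is a concern, we will add drugged sessions with the laser off.

Evidence for this artefact is limited to one drug, dose and setup, and its cause is untested. We therefore assume no particular size for it and will estimate it in step 3.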